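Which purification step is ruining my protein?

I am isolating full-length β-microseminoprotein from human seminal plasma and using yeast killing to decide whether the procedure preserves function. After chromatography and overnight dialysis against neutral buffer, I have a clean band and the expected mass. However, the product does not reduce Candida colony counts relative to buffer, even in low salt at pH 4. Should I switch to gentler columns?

Your columns may be fine. The purified protein can show no killing, even at pH 4, until EDTA is added. Calcium binds it and suppresses its activity, and you cannot count on neutral dialysis to lift that inhibition. Your present assay would give the same answer for damaged protein and for sound protein carrying calcium.

Work out the molar concentration of your product and mix a portion with one equivalent of EDTA before adding cells. Alongside it, run untreated protein, plain buffer and the same amount of EDTA without protein, all in replicate at equal volume and pH. Include known active material with EDTA as a positive control. Plate after four hours at 37°C. Divide the protein-plus-EDTA count by the EDTA-only count, subtract from one and multiply by 100 to get percent killing. That denominator matters because EDTA can hinder fungi by itself.

If activity appears, check the explanation by adding 0.5 mM calcium chloride or magnesium chloride to separate mixtures. Only calcium should switch it off. I would revisit the purification only after repeated, properly controlled failures, including with two equivalents of EDTA.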